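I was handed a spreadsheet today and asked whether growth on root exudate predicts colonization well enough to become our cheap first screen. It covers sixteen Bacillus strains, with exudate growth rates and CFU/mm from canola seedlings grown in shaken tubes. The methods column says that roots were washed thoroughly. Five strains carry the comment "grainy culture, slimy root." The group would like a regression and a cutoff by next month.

Before fitting anything, I need to trust the response variable. Grains and slime suggest aggregates and bulky biofilm, most of which a thorough wash could remove. Those five strains may sit falsely low, and my cutoff would then reject good colonizers. Washing harder would only deepen the error. Can I adjust the numbers? No, there is no established correction factor.

So I need bench work. I will colonize two batches for 48 hours, each with six seedlings per strain, and add some for the camera. Every root gets two unhurried dips, with clinging material left alone. Pictures before and after will tell me who sheds.

The first batch gets dispersed, checked under the microscope and plated. Each seedling in the second becomes a donor, sitting beside a sterile recipient in clean medium for 48 hours at roughly 90 rpm. Then I process the recipients identically.

I will regress each assay's mean log CFU/mm on growth rate separately. If strain order changes and shedding is heavy, I will rely more on the recipients, remembering that their roots lose cells during rinsing too.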